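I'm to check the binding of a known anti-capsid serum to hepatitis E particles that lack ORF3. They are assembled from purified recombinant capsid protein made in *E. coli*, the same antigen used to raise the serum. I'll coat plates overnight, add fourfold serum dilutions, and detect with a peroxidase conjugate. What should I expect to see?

I'm assuming that the probe can get to its target, and sealed targets read falsely low. The central rod of a tadpole's tail stains well for RNA when freshly cut, but poorly once wound tissue closes over it. "Lacks ORF3" is no assurance on this point, since PLC/PRF/5 cells release ORF3-null virus still enveloped. Those stocks need 1% deoxycholate for 2 hours at 37°C, then ultrafiltration, before a neutralization test.

But that envelope is acquired by budding through a host cell's membrane. My particles assemble from purified protein and never bud from anything, so there is no envelope to keep antibodies off. I expect strong binding that falls away with dilution, and I'll coat the plates with the particles as they are.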